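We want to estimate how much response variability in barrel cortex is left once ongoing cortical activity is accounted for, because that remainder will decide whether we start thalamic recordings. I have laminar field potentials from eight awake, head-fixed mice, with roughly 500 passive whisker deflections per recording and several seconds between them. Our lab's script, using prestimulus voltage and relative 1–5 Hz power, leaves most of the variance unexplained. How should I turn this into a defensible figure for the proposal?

Each response arises when whisker input reaches a cortex that is drifting between quiet and active waking. Those states differ at frequencies up to about 20 Hz, whereas your script's band was inherited from anesthetized animals. It may miss about a third of what voltage and synchronization can predict, and that portion lands in the remainder you hope to study. Fit the band first, in every recording.

1. Lock away 30% of the trials.
2. Take one channel near layer 4. Extra channels are unlikely to help, and current source density predictors tend to do worse.
3. Subtract onset voltage from the first 25 ms of each response and describe the result with two principal components.
4. Calculate level as the mean of the final 10 ms before onset minus the mean from 1000 to 200 ms before onset. Avoid filters that smear the response backward.
5. From the preceding two seconds, calculate power(a to b Hz) / power(1 to 50 Hz). Try several lower edges starting at 1 Hz, and upper edges from 5 to at least 40 Hz. This range matters most, because stopping near 10 Hz usually misses the optimum.
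6. For each band, train a support vector machine on level and ratio to classify each weight's quintile, and predict that quintile's mean.
7. Pick the band by five-fold cross-validation within the training set.
8. Score it and 1–5 Hz on the locked trials as 1 − (summed squared error / summed squared deviation from the mean response).
9. Confirm that the gain exceeds two resampling standard errors and that shuffling trials abolishes prediction.

Quote one minus the tuned score, together with the band. Call it variance unexplained by these predictors, since it need not all be thalamic. A more flexible model on the old ratio would not establish a ceiling either, as it cannot recover discarded information.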